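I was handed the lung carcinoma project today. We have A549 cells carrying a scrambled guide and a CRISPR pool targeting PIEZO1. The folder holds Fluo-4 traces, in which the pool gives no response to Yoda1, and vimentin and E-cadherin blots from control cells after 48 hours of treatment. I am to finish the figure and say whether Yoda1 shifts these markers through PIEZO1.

The traces cover minutes, and two days may give Yoda1 other routes. Its slow effects often vanish with PIEZO1 loss, even at four days, but protein shifts can partly survive when early transcription is clearly blunted. Labs disagree, so I need to check each marker here.

I'll treat both lines together at several doses, with time-matched vehicle, in three independent experiments, collecting RNA at 3 hours and protein at 48. I'll genotype the pool, keep passages low and recheck calcium at each passage, up to my top dose. Baselines and responses to ATP and EGF will show whether the cells otherwise work.

Each endpoint gets its own retained fraction, R = log(treated/vehicle in knockout) / log(treated/vehicle in control), with an interval and a genotype-by-treatment test matched by experiment. Zero means full dependence and one means none, though a weak control response makes R unstable.

I'll credit PIEZO1 only with what disappears, and confirm that with siRNA. Anything left could come from functional cells in the pool, so I need validated null clones before writing "off-target."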